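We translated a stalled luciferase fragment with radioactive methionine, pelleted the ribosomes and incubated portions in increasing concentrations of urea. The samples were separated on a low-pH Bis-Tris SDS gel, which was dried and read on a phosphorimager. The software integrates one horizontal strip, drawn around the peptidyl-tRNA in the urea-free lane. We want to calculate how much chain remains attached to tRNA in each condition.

Strip counts equal total band counts multiplied by the fraction inside the strip. That fraction can vary: despite SDS, peptidyl-tRNA can run faster after intermediate urea concentrations, mimicking loss. Removing the tRNA should remove this variation, so digest part of each incubated sample with RNase A and run it alongside. A level free-chain row shows that the displacement requires tRNA and does not indicate cleavage or unfolding. Then integrate each undigested band wherever it lies. The evidence comes from one protein system, so measure the displacement on your own gel.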